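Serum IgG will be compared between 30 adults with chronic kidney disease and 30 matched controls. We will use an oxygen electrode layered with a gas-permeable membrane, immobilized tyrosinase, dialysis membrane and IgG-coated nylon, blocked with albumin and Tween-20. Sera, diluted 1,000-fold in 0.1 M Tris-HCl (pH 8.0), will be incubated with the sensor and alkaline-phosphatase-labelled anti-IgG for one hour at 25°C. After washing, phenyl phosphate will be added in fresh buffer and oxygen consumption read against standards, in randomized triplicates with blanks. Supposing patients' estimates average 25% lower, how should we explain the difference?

The electrode ultimately detects phenol, and patients with kidney disease retain phenolic compounds that might feed or inhibit tyrosinase. To bias the comparison, these would have to be present during the reading. Even a few hundred micromolar in serum, a rough upper level, becomes a few tenths of a micromolar after dilution, and most is conjugated material that tyrosinase handles poorly. The sensor is then washed and read in fresh buffer, so carryover should be negligible beside the phenol generated by the label. The same dilution and wash remove the patients' own alkaline phosphatase, and randomized order spreads any sensor drift across both groups.

The assay is competitive. Serum IgG occupies the labelled antibody and keeps it from binding the IgG-coated nylon, so less serum IgG gives more bound phosphatase, more phenol and faster oxygen consumption. Patients' samples should therefore give the larger responses, which the standard curve converts to lower concentrations.

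We will read the result as serum IgG being about 25% lower in the patients. We will average each person's triplicates and report the difference with its confidence interval, respecting the matching. Plausible causes include urinary IgG loss in those with heavy proteinuria and reduced production from immunosuppressive treatment or poor nutrition. The assay measures concentration and cannot distinguish these causes, so we will relate individual values to urinary protein, serum albumin and medication before favouring one.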